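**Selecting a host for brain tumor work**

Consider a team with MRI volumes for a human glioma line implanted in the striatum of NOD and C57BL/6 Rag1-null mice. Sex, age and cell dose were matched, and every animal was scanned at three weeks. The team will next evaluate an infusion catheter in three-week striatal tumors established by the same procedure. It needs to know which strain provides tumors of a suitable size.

Compare the strains directly. Take the difference in mean log volume, calculate its confidence interval, and exponentiate to obtain a strain ratio. Then choose the host whose tumors most reliably fall within the size range the catheter requires.

A second implantation site becomes necessary when a host comparison will guide work elsewhere or support a general claim about background, because one site can conceal differences that another reveals. Here the measurements and the catheter work share the same site, dose and timing. The existing scans suffice, and the conclusion should name those conditions.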